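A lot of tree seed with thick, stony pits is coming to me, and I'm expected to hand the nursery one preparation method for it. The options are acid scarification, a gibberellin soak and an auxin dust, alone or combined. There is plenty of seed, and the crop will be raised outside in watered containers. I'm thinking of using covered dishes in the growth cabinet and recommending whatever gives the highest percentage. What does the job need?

A germination percentage describes a treatment in the setting where it was measured. For stony seed, even the order of treatments can change between a covered dish and draining soil. A soak can win indoors while a combination that looked harmful gives several times as many seedlings outside. I don't know whether this species does that, so the job needs containers alongside the cabinet.

First, I'll draw all the test seed from the lot the nursery will sow, as near to sowing time as I can. Leftovers from another year would answer a different question.

Second, I'll make four groups: untreated, gibberellin only, acid then gibberellin, and the complete combination. Each needs about 70 seeds for dishes and 70 for containers, or roughly 560 altogether. The complete combination goes outside however unpromising it seems.

Third, I'll use doses suited to the species and apply them in the proper sequence. Acid comes first, followed by neutralizing, washing and drying, since it would destroy the hormones. The soak comes next. The dust goes on last, after drying, so that it isn't washed away.

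Fourth, I'll start both settings on one day. The outdoor half gets the nursery's real containers, mix, exposure and watering. This matters most, since those are the conditions I'm trying to predict.

Fifth, I'll count for no less than two months, and longer if seedlings are still appearing. Then I'll divide each count by the seeds sown and rank the groups separately for each setting.

Finally, I'll decide. The dust can go if acid and gibberellin match the combination in soil, and the acid can go too if gibberellin alone matches it. No germination anywhere calls for a viability test. If the two rankings agree, the cabinet will do for further work on this lot. If they differ, I'll hand over the method that won in the containers.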